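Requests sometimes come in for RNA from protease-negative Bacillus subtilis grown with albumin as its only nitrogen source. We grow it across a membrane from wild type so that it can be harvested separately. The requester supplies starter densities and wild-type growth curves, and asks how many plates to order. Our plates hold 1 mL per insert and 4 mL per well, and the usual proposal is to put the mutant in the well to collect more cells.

1. Calculate the mutant's starting share before estimating plate numbers. Use f = DnVn / (DnVn + DpVp), where D is density, V is volume, n is mutant and p is wild type. Both compartments count because they share digested albumin.

2. Put the mutant in the insert. At equal densities this gives f = 0.2, where both strains should grow. The proposed layout gives 0.8, where mutants can starve the producers and leave almost nothing to harvest.

3. Pilot several inoculum ratios and albumin concentrations in that layout. Results are inconsistent across organisms, and some mixtures do as well as pure producers or better, so confirm the behaviour of your strains.

4. Track each pilot to its plateau, budgeting nine days initially for static plates at 30°C. Wild-type timing can make a slow culture look like a failed one.

5. If growth fails, run producers opposite cell-free medium and repeat the pairing on glutamate. These controls test for dilution and general growth defects.

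6. Divide the cells needed by the pilot's mutant yield per insert at the intended harvest stage, then round up to whole plates. Wild-type yields could badly overstate the harvest.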